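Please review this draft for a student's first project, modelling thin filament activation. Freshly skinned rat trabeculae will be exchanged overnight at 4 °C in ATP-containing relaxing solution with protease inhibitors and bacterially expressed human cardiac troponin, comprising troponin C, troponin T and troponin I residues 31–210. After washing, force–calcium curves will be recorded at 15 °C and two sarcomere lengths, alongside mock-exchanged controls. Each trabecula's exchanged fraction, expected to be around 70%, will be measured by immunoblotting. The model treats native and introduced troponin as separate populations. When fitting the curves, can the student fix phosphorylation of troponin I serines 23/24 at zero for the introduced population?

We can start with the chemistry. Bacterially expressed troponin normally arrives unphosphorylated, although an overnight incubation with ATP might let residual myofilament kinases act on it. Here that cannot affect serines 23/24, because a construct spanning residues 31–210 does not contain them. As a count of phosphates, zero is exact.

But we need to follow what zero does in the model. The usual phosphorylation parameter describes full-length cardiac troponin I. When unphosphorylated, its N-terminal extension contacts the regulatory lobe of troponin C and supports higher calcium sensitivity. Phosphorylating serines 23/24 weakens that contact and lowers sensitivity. Would entering zero force our truncated protein to behave as though it had that extension? Only if it had to share its calcium-regulation parameters with native troponin, and the draft already treats the two as separate populations. Any effect of losing the extension, or of using human rather than rat subunits, belongs in the introduced population's own calcium sensitivity. Letting its phosphorylation float would merely attribute those differences to phosphate on residues that do not exist.

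Could phosphate elsewhere in the trabecula undermine the value? The roughly 30% of troponin I that remains native has the equivalent serines and may gain or lose phosphate overnight. But that belongs to the other population, whose share we measure in each trabecula by immunoblotting. Phosphorylation at other sites on the introduced complex would likewise leave the count at serines 23/24 unchanged. Neither a phosphatase treatment nor a phosphorylation assay could improve on a value set by the sequence.

So yes, the student can fix serine 23/24 phosphorylation at zero for the introduced population, at both sarcomere lengths, and go ahead as drafted.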